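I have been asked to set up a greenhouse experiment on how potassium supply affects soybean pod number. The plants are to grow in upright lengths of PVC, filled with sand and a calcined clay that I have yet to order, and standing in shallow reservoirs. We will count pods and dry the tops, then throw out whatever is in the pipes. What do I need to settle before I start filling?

I should put a polyethylene sleeve in every pipe before any medium goes in, with the lower end open to the reservoir. It is tempting to think that sleeves are only for people who want their roots back. But soybean watered from below in this sort of mix is small and shallow-rooted in bare PVC, whereas in lined pipe it matures in good health. Without sleeves I could end up counting pods on stunted plants at every potassium rate.

Next is the clay order. I will blend 40% Safe-T-Sorb with 60% granitic sand by volume. Turface would pass a wicking check, yet plants grown this way in it get brown, dead patches on their leaves and often die before maturity. Any other product would first have to carry plants through a whole life cycle.

Our pipe and cultivar might be more forgiving. To find out, I would randomize about five columns of each kind, give them equal fertilizer and plenty of water, and compare mature shoot mass, root depth and leaf condition. I have no such evidence, so I am ordering tubing for every column.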